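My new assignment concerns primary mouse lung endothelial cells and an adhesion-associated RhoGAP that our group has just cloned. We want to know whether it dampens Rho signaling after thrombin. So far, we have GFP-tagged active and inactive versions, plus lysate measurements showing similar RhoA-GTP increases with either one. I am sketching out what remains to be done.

Lysis mixes every Rho pool together. DLC1 can suppress basal activation in endothelium without reducing the total, and our protein might behave similarly, though that needs testing. I will therefore watch the underside of living cells by total internal reflection fluorescence microscopy, using the relocation sensor dT-2xrGBD to report their own active Rho. For each footprint, I will calculate F(t)/F0, the background-corrected intensity over its mean before thrombin. A flat curve with the active GAP, alongside rising curves with inactive GAP and GFP alone, would reveal inhibition that the lysates missed.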